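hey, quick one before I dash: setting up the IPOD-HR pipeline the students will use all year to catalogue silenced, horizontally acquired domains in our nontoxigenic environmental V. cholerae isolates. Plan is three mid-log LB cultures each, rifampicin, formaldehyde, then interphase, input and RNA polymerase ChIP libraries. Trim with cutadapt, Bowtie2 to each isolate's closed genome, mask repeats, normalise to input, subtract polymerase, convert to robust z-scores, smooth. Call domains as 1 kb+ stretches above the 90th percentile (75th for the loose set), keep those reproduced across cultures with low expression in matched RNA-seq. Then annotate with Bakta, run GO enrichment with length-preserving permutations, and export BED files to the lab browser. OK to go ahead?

Several likely artefacts are already covered. Input normalisation handles replication gradients and copy differences between the two chromosomes, and each isolate's closed genome preserves islands that a shared reference would miss. Rifampicin piles polymerase onto promoters, but the ChIP subtraction and expression filter address that. Repeat masking may fragment the superintegron, which is a reasonable price for unambiguous mapping.

The larger question is whether silenced DNA will give a positive signal. IPOD-HR measures recovery at the phenol-chloroform interphase, which depends on the chemistry of the crosslinked complex as well as on occupancy. A heavily coated region could be depleted if its complexes partition elsewhere or are lost during extraction. Calling only the upper percentiles assumes that V. cholerae silencing complexes behave like those of E. coli. Its H-NS differs in sequence and works alongside other factors, including TsrA, so that assumption needs checking.

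If those complexes are depleted, the AT-rich acquired islands being sought would appear as broad negative stretches, and both thresholds would discard them. Nothing downstream would rescue them, because the loss would reproduce across cultures and RNA-seq only filters domains already called. The students could spend a year building a plausible catalogue that lacks its main targets.

Before fixing the pipeline, run one isolate and inspect the signed tracks, before and after polymerase subtraction, over AT-rich, poorly expressed islands and expected H-NS targets such as vpsT and hlyA. If these form reproducible troughs despite good input coverage, and the troughs precede subtraction, add a matching lower-tail call and report those domains as a separate candidate class. If they are positive, proceed unchanged. Whether the signal inverts in these isolates is uncertain, but the current caller would almost certainly miss any domain where it does.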